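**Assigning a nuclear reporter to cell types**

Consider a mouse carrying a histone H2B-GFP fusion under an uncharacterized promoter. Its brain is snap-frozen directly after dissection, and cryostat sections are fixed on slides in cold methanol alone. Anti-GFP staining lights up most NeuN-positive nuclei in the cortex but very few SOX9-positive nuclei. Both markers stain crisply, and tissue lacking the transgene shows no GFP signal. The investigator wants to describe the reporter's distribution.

The standard approach is to count reporter-positive cells within each marker population, and its weakness is that an undetected cell is scored as a nonexpressing one. This matters in aldehyde-fixed brain, where cross-linking probably conceals GFP epitopes and can leave astrocytes faint despite strong neuronal staining. Such material calls for comparing heat-retrieved and unheated sections before a cell type is declared negative.

These sections, however, were fixed only in methanol, which precipitates proteins without forming aldehyde cross-links. There are no such links for heating to reverse, and ordinary counting is appropriate.

Acquire all fields at the same settings, with enough sensitivity to record dim nuclei. Set the GFP threshold on identically processed tissue lacking the transgene. Identify nuclei in the marker channel first, then divide the number positive for both GFP and SOX9 by the total positive for SOX9. Repeat for NeuN, and summarize both fractions by animal. If the counts match the visual impression, report the labeling as predominantly neuronal in the cortex sampled.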